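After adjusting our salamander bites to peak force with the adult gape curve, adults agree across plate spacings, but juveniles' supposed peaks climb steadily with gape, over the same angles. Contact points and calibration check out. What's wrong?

Most likely the adult curve doesn't fit juveniles. The angle at which force peaks can itself shift with size, because fibre lengths and attachment geometry change with growth, so a gape well past the adult optimum may be close to a juvenile's best. If juveniles peak at a wider angle, or lose force more slowly as the mouth opens, the adult correction will inflate their wide bites relative to their narrow ones.

Plot raw juvenile force against angle, animal by animal, and overlay the adult curve with each scaled to its own maximum. A shifted peak or flatter decline would support this. While there, confirm that the correction uses each animal's own angle, since a given spacing opens a short jaw further. If spacings were always tested in the same order, retest a few animals in random order to exclude fatigue or habituation.

The fix is a separate juvenile curve with its own optimum, or one per size class if they vary widely. Your existing data may suffice; otherwise, try about ten animals at five angles, with three rested bites at each. Fit individual as a random effect, and check that corrected peaks are flat across gape in animals left out of the fit. Then refit any scaling of force with size, since a shared curve can push the exponent the wrong way.

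If raw force is still rising at your widest angle, you haven't located the peak. Extend the range if they tolerate it, or report measured force at a common angle.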